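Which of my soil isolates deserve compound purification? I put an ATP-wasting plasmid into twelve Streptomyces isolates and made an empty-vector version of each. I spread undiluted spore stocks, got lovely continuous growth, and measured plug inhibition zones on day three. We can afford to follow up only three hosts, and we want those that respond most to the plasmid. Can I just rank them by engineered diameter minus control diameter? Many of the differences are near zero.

That ranking could discard your best responders. Undiluted stocks usually give crowded plates, and crowding can turn on antibiotic production without any plasmid, probably through starvation. A responsive host then scores near zero because its control is producing too. By 10⁵ spores per plate, zones may match although LC-MS still separates the strains.

Before shortlisting, titre the stocks and replate every pair at roughly 10³ viable spores. Use 20 mL of R2YE per plate, omit the added phosphate, and grow at 28 °C. Support for the density effect is limited and other groups' findings vary, so test it in your isolates with 10⁴ and 10⁵ plates. Sample on days two, three and four, and choose conditions giving reliable growth with small control zones.

Then rank by approximate activity ratio, 10^(Δd/b). Here Δd is your diameter difference, and b is the slope of diameter against log₁₀ concentration from each host's extract dilutions. This assumes that both partners make similar active compounds. Check dry biomass, confirm the leaders independently, and compare extracts by LC-MS before labelling any host unresponsive.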